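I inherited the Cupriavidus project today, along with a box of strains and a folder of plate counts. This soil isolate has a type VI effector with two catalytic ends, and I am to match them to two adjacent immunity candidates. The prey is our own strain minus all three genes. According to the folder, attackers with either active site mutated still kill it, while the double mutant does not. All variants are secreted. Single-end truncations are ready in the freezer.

Could my prey be blind to one end? Kin sometimes survive a functional, delivered domain despite losing immunity, and then I would need a susceptible foreign prey and an attacker without its other antibacterial effectors. But either active site alone suffices to kill this prey, so it is vulnerable to both.

I'll stay with self-competition. After checking truncation secretion, I'll test each against kin carrying neither, either, or both candidates and compare log survivor counts. Whichever gene alone protects against a truncation is that end's partner.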